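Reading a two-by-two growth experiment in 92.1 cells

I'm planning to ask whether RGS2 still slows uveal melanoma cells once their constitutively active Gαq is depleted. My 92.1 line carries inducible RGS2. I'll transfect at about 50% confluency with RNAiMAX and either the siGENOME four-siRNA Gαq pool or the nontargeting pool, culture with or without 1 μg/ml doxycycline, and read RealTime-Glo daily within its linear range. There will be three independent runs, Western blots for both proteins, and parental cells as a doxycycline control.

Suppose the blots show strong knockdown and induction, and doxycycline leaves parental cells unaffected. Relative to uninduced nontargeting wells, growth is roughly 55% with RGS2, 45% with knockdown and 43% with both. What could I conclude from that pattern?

If RGS2 and knockdown acted independently, you would expect about 0.55 × 0.45, or 25%, with both. Your 43% is well above that: RGS2 cuts growth by 45% in control cells but only about 4% after depletion.

An off-target siRNA could contribute to the knockdown phenotype. To explain this pattern, though, it would have to both slow growth and erase the response to RGS2, whereas unrelated toxicity should leave that response largely intact. Pooling dilutes each sequence, and 92.1 cells depend on mutant Gαq, so this is unlikely.

A floor could also hide an additional effect if knockdown alone stopped growth completely. Your daily readings will show this, since a signal that keeps rising in knockdown wells leaves room for further slowing. Only flat curves would make the comparison uninformative about a shared pathway.

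Provided those wells are still growing, you can conclude that RGS2 adds little or no inhibition once Gαq is depleted, which supports its acting mainly through Gαq signalling. Your blots and parental cells exclude failed induction and doxycycline toxicity. The pattern does not establish direct binding or accelerated GTP hydrolysis, and a small Gαq-independent effect remains possible.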